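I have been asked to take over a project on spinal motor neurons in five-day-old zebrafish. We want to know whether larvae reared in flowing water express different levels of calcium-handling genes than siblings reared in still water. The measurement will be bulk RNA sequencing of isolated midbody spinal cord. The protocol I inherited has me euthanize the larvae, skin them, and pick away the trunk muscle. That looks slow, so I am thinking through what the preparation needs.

I should dissect the muscle away as written. I could skip that surgery if I were loading midbody motor neurons for imaging, because at this age an hour of AM ester calcium dye on skinned, intact muscle labels most of those nearby. But my sample is going into lysis buffer for bulk sequencing. Any attached muscle would contribute its own transcripts, including abundant calcium-handling ones, and could masquerade as a change in the cord. I will free each cord cleanly, inspect it for clinging fibers, and lyse it promptly.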